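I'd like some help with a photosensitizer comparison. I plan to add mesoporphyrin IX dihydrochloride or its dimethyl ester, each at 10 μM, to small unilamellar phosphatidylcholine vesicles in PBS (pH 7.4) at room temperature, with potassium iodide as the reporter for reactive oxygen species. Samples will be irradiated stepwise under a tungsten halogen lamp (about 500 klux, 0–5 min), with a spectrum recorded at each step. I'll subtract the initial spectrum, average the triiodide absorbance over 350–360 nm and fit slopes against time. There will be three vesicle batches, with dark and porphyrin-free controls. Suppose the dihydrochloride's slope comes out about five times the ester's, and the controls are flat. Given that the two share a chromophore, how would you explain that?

A shared chromophore only implies similar photochemistry if both compounds are equally dispersed. At pH 7.4 the dihydrochloride becomes an anionic amphiphile that readily enters vesicles. The neutral ester is almost insoluble and, added at 10 μM, can aggregate before reaching a bilayer. Stacked porphyrins make little singlet oxygen, so having only a fifth as much active monomer would suffice.

Could the ester simply sit deeper, away from iodide? Singlet oxygen lives roughly 3 μs in water and travels 100 nm or more, while escaping a 4 nm bilayer takes nanoseconds to tens of nanoseconds. Burial might contribute, especially through direct triplet reaction with iodide, but I doubt it gives fivefold alone.

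I also wonder about bleaching, since each molecule is excited roughly several times a second. The porphyrin contributes perhaps 0.3 absorbance at 355 nm, so losing 20% subtracts 0.06, equivalent to about 2 μM triiodide. Bleaching the dihydrochloride would lower its slope, so it would not create its advantage. Oxygen depletion would also narrow the gap, and absorbance reaches 1 at roughly 40 μM triiodide, against 250 μM dissolved oxygen. I would fit the early, linear points.

I would read the result as real: the dihydrochloride delivers more oxidant to the aqueous reporter, most likely because more of it is monomeric, with its interfacial position possibly helping. That need not mean a higher intrinsic quantum yield. A broadened Soret band and weak fluorescence from the ester would support this, and incorporating it into the lipid film should narrow the gap.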